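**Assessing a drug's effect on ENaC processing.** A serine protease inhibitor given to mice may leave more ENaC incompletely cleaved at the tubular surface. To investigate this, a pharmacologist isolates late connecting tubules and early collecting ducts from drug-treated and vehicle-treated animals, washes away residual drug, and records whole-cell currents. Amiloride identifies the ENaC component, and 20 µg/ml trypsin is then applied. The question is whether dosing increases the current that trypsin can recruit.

The customary approach divides the final plateau by the starting current, but these cells offer no reliable plateau. Activation usually peaks within 3–5 minutes and then recedes, so late measurements understate it. Meanwhile, a slow spontaneous rise inflates the ratio and can be hard to distinguish from a weak response.

The remedy is a fixed schedule with matched controls. Remove and restore 4 µM amiloride every two minutes, obtaining the amiloride-sensitive current, ΔI, from each cycle. Take the second of two baseline cycles, at −1 minute, as the reference. Begin trypsin at zero and read at +3 minutes, however small the response appears. In both dosing groups, put separate cells through an enzyme-free exchange on the same schedule. For each trypsin-treated cell, calculate:

Corrected effect = ΔI(+3)/ΔI(−1) − mean of that ratio in matching mock cells.

A value near zero indicates no activation beyond drift. Report absolute currents as well, since a drug that lowers the baseline makes ratios noisier. This schedule originates in one laboratory and has not been tested against plateau readings, so confirm the peak time in preliminary recordings.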